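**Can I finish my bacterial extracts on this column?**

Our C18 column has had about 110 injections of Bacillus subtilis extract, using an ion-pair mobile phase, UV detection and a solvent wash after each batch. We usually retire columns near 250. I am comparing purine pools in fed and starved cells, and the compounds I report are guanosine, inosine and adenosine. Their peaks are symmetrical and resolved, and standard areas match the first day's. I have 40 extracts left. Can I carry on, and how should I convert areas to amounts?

**Best answer**

Your three analytes are nucleosides, so none carries a phosphate group. That means you can carry on with your present cleaning and ordinary calibration.

The injection count would matter if you were measuring ppGpp. With bacterial extracts on ion-pair C18, its peak can divide after just 30–50 runs, probably because retained divalent metals bind its phosphates. That work calls for routine washing with 50 mM EDTA at pH 8.0, and sometimes a separate anion-exchange run for ppGpp and pppGpp. Your compounds lack the groups behind that interaction, and you have stable standards of the very substances you report. Neither measure is needed here.

Finish the job as follows:

1. Equilibrate until retention times settle, and inject a blank to check for carryover.
2. Run five or more concentrations of each nucleoside, covering the range in your extracts. Fit area against concentration and inspect the residuals.
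3. Confirm peak identities by adding authentic standards to a representative extract.
4. Randomize fed and starved samples, placing a check standard after roughly every ten. Use the same integration rules throughout.
5. Calculate concentration as (area − intercept) / slope. Multiply by the extract volume and any dilution factor to obtain the amount.
6. Add a known amount to a duplicate sample before extraction. Recovery is the spiked area minus the unspiked area, divided by the area of the equivalent pure standard. Divide each compound's amount by its own recovery.
7. Normalize to the biomass harvested, and compare conditions using independent cultures as replicates.
8. After the batch, rinse out the buffer and do your normal solvent wash.

Keep harvesting quick and consistent, because nucleotide breakdown can inflate nucleoside pools. Replace the column when pressure, resolution or peak shape falls outside your usual limits.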